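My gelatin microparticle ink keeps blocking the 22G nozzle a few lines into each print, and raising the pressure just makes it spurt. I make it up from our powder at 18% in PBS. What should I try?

My best bet is that the particles are jamming at the nozzle entrance while PBS squeezes through, leaving a plug that extra pressure eventually fires out. Switch to a tapered 22G tip if you're using a straight needle, and try 15% alongside your usual 18%. Wet first lines followed by a stiff, dry plug would confirm it. Go only as dilute as still holds a filament.

Next most likely are oversized particles or clumps. The bore is about 410 µm, and you want swollen particles below roughly 80 to 100 µm. Disperse a plug in cool PBS and compare it with fresh ink under the microscope. If it's full of big pieces, sieve the powder, starting around 50 µm to allow for swelling.

The ink may also still be swelling or setting in the cartridge, which is likely if a fresh tip doesn't restore flow. Let it hydrate for an hour, pass it between two syringes twenty times, and spin briefly to remove air, which compresses and worsens spurting. Hold it at a steady 20 to 22 °C, because uncrosslinked particles soften when warm and fuse on cooling. Park the tip on a damp wipe during pauses.

If it still blocks, move to a tapered 20G or 18G tip. Test each change by extruding continuously for a couple of minutes before committing to a print.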